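A clump of nuclei with no green glow can mark the most advanced infection in a culture dish. Cells fused by a fluorescent reporter virus lose their fluorescence as they die, so scoring by glow calls them uninfected. Finding the clumps by a nuclear stain recovers them. Any signal that fades with injury can conceal the worst cases in this way.

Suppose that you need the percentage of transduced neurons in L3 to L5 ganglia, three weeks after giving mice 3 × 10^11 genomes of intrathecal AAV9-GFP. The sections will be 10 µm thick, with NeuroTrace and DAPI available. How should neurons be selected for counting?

Selection here could also rest on a fading signal, but the roles are reversed. The reporter stays bright while the counterstain fails, possibly from overexpression. Some intensely green neurons lack NeuroTrace, and others are replaced by satellite cell nodules, so NeuroTrace alone can understate transduction and conceal toxicity. Use this correction, which is reasoned but unvalidated.

1. Working blind with GFP hidden, outline stained neurons with visible nuclei (N).
2. Count the positives (P), using a threshold from untransduced ganglia.
3. Search unsaturated GFP images for unoutlined positive cells with neuronal size, shape and nucleus (A).
4. Report 100 × (P + A)/(N + A) beside 100 × P/N.
5. Record clusters of small nuclei separately, and grade neighbouring hematoxylin and eosin sections blind. If lesions appear, label the result as a percentage of surviving neurons.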